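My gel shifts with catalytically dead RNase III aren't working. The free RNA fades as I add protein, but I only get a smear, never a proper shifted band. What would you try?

Your protein is probably binding, but the complex is falling apart during the run. I'd first add magnesium, which helps stabilize RNase III complexes with dsRNA and is stripped away by the EDTA in TBE. Put 5 mM MgCl₂ in the binding reaction, gel and running buffer, using 0.5× Tris-borate without EDTA. Run a 6% native gel at 4°C and about 8 to 10 V/cm, pre-running for 30 minutes. Load small volumes in 5% glycerol, keep the dye in a spare lane, and stop once free RNA has separated.

Alongside that, run a binding reaction on a denaturing gel. Shorter RNA means cleavage is contributing. Discrete products suggest residual activity, so substitute calcium, which supports binding without catalysis. General degradation suggests a contaminating RNase and calls for another purification step.

If the RNA is intact but still smears, you may have several binding positions, especially on long dsRNA. Try a single-site hairpin such as R1.1, refolded before use, and titrate from about 1 nM to 1 µM protein. Material stuck in the wells suggests aggregation, so spin the protein first and use around 150 mM KCl with 0.01% NP-40.

If a band never forms, you can estimate an apparent Kd from the loss of free RNA, provided it stays intact, or measure binding by fluorescence anisotropy.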